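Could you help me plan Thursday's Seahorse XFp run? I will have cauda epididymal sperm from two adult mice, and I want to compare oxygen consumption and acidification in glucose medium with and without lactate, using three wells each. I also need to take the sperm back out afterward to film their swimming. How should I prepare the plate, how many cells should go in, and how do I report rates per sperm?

Leave the wells uncoated and suspend about 8 × 10⁶ sperm in 200 µl each. The usual million gives little signal, because only 1% occupy the 2 µl measuring chamber.

Despite the density, oxygen recovers between readings. Use cycles of two minutes mixing, one waiting and three measuring, verify the rebound, and average cycles three to six.

Then mix, count 10 µl from each well, and divide both rates by (sperm per µl × 2 µl). Motility after a run is not established, so film a time-matched aliquot alongside your recovered cells.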